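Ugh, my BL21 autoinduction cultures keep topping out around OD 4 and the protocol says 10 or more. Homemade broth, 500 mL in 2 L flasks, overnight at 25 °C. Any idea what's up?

Most likely they're short of oxygen. The quoted densities need vigorous aeration, and 500 mL in a plain 2 L flask often falls short. Try 200 to 250 mL, ideally with baffles, at 250 rpm under a breathable closure.

The other candidates, in order, are these:

- They may not have finished. At 25 °C, saturation can take 24 hours or more. Wait longer, or give them three to four hours at 37 °C first.
- The broth may lack carbon or buffer. ZYM-5052 has 1% tryptone, 0.5% yeast extract, 0.5% glycerol, 0.05% glucose, 0.2% lactose, 50 mM phosphate, 50 mM ammonium chloride, 5 mM sodium sulfate and 2 mM magnesium sulfate, plus trace metals. Magnesium is easily forgotten, and a final pH below 6 suggests weak buffering, excess glucose or poor aeration.
- Your protein may stall growth once induced. If so, try 18 °C, or grow in TB and induce briefly with IPTG.

To tell them apart, run your usual flask beside two 250 mL baffled flasks holding 25 mL each, one with your construct and one with empty vector. Read them at 16, 24 and 40 hours. If both small flasks stall too, remake the broth.

Dilute to below OD 0.5 for reading, since dense samples read falsely low. Run a gel too, as OD 4 may already give you enough protein.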